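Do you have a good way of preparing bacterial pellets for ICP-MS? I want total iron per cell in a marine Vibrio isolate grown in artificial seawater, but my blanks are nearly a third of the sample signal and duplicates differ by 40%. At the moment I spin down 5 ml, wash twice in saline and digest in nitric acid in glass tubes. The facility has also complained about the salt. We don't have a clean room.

The glass is my first suspect, since it leaches iron into acid. Switch to polypropylene or PFA tubes soaked in 10% HCl for a few days and rinsed with ultrapure water, and use trace-metal-grade nitric acid. Capped tubes and a plastic box can stand in for a clean room.

The scatter probably also reflects iron precipitates, which saline won't remove, and pellet loss. Harvest 25 to 50 ml, wash twice for five to ten minutes with seawater-strength oxalate-EDTA reagent, then rinse twice in Chelex-treated 0.5 M NaCl. Avoid water, which lyses marine Vibrio. Count cells from the final suspension, transfer to a fresh tube, spin, then respin and remove the last droplet to cut the salt.

Digest in 200 µl concentrated nitric acid at 80 °C for one to two hours, loosely capped in a fume hood, and dilute to 5 ml. Ask for helium collision mode and an internal standard. If salt remains troublesome, make the last rinse isotonic ammonium acetate.

Before using real samples, run triplicate blanks of acid alone, the wash procedure and uninoculated medium processed like a culture. The first to come up high identifies the source. Aim for blanks below 10% of signal, and if duplicates still disagree, normalize to phosphorus in the same digest to correct for cell loss.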